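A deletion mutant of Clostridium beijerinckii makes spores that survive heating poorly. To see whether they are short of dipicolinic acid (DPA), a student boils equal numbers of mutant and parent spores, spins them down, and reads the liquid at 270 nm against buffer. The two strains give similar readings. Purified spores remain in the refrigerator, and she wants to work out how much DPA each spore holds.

Start from what absorbs the light. A boiled extract contains released DPA, contributing D, and other material such as nucleotides and proteins, contributing B:

A(boiled) = D + B.

A buffer blank removes neither term. Equal sums imply equal D only if B is equal, yet a mutant with almost no DPA can have a large B.

A second equation must therefore come from the same preparation. Boil one aliquot for an hour, keep an equal one at 37°C, and pellet both. Dormant spores retain their DPA, so A(unboiled) ≈ B, giving:

D ≈ A(boiled) − A(unboiled).

Because B varies between preparations, each needs its own pair.

This derivation assumes that nothing leaked beforehand and that boiling frees only DPA. Either assumption can fail, so confirm with terbium fluorescence on both supernatants, exciting at 270 nm and reading at 545 nm. Standards in the same buffer give concentrations C:

DPA per spore = [C(boiled) − C(unboiled)] × extract volume / spore count.

Prefer this value if spiked DPA is recovered. High backgrounds are known from DPA-less Clostridium difficile, and her unboiled tubes will show whether her species has them too.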